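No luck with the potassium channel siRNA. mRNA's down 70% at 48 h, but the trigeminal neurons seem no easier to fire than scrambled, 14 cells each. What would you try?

My first bet is that the protein is still there, since channels can outlast their mRNA by days. I'd record at 96 to 120 h and measure the blocker-sensitive potassium current alongside firing. In order of likelihood:

1. The current hasn't fallen yet. If it still matches scrambled at five days, confirm by Western or staining, then move to viral shRNA or CRISPR.
2. You're patching cells that escaped knockdown. Bulk mRNA can reflect glia too, so add a fluorescent marker and choose labeled neurons of the size class that expresses your channel.
3. The protocol misses the effect. Kv1 and Kv7 loss tends to increase repetitive firing, Kv4 loss shortens latency, and Kv3 or BK loss broadens spikes. Run 1 s steps to three times rheobase, plus a ramp, from both rest and a common potential.
4. The sample is too small. Fourteen cells per group only reliably detects a difference of about 1.1 standard deviations. Aim for 30 to 40 across at least three preps.

The quickest check is to put a selective blocker, if one exists, on both groups. If it excites both equally, functional channel remains. If it excites only scrambled cells, the knockdown worked and the neurons probably compensated. If it excites neither, the channel may contribute little under your conditions, and better knockdown is unlikely to help.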